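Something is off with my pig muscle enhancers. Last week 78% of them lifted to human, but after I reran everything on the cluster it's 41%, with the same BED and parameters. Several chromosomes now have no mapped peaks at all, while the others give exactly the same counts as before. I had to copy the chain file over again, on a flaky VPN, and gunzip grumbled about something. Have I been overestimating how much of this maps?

Probably not. Your new chain file is almost certainly truncated, and 78% is the number to trust. Losing whole chromosomes while the others stay identical is what you'd expect from missing chains, and the gunzip complaint was probably "unexpected end of file".

1. Run `gzip -t` on the compressed copy, if you still have it, and compare its `md5sum` with last week's file or UCSC's md5sum.txt. An error or mismatch confirms a bad copy.
2. Delete that copy and anything unpacked from it. Download it directly on the cluster with `wget`, bypassing the VPN, or use `rsync -P` so an interrupted transfer can resume.
3. Verify the checksum and rerun. liftOver reads gzipped chains, so you needn't unpack it. You should recover last week's counts exactly.
4. Regenerate anything downstream of the 41% run.

If the checksum is right and those chromosomes are still empty, check that the job script isn't pointing to a leftover partial file. Then compare the BED checksums on both machines and, if you split the work by chromosome, look for failed jobs. Last week's output is fine to use in the meantime.

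Putting `set -euo pipefail` and a `gzip -t` check at the top of the script will stop the run next time a file arrives damaged.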